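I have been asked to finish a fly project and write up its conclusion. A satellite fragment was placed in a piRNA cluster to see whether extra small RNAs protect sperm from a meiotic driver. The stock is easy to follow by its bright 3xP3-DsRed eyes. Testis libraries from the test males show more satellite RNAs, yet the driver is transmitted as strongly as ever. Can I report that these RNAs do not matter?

Those red eyes tell me that a strong promoter still sits inside the cluster. It might change how transcripts are made or routed, giving RNAs that I can count but that do nothing. More reads or progeny would not expose that, so I need to remove the marker and retest.

If it has loxP flanks, I will cross to Cre, recover nonfluorescent chromosomes, cross Cre out, and confirm by PCR that only the marker was lost. Otherwise I will edit it out. Then I will compare parental, marked and excised chromosomes in one background, sequencing testis small RNAs and scoring viability-corrected drive in at least ten males each. The excised allele decides the question.

I also want to raise the RNAs from their native satellite. Kipferl knockout might do that, but it counts only if replicated sequencing shows a rise in testes of my assayed genotype. It affects other repeats, so it cannot stand alone.

Evidence for masking is thin, but checking is cheap. If drive weakens only after excision and the native increase agrees, masking is probable. If the RNAs stay high and drive persists, my null covers only that dose and haplotype.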